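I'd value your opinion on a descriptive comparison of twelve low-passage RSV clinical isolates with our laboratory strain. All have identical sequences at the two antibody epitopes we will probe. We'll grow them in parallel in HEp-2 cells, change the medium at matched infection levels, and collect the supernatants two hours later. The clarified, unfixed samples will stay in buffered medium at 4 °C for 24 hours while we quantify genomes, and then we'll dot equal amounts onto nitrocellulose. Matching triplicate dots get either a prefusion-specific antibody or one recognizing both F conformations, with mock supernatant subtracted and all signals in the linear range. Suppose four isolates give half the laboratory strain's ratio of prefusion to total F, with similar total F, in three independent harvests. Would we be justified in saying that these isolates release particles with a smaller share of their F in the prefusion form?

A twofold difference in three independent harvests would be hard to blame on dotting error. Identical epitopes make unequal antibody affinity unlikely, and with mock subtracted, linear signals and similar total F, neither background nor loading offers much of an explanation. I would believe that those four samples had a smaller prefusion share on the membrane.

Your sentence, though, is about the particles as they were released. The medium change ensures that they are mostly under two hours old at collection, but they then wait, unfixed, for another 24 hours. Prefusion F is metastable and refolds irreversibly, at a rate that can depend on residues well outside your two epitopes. Four isolates could therefore start with the same prefusion share as the laboratory strain and simply lose it faster. Total F would look normal, since that antibody binds both forms, and the gap would recur in every harvest that waited equally long.

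Keeping them at 4 °C does not remove this possibility. Experimental results suggest that many clinical isolates are actually less stable refrigerated than at about 20 °C, and that a day of cold can roughly halve the prefusion reading in a very sensitive one. That could not be worked out from your protocol, and how widely so large a loss occurs is unknown, so your own isolates need testing.

For now, you could only report a lower ratio after 24 hours of refrigeration. I would harvest again and blot each supernatant immediately, without chilling, at a few dilutions to keep the signals linear. Genome counts can follow, because the ratio is internal to each sample. Then blot the same material after the usual cold hold. A gap that appears only afterward points to storage stability, whereas one already present in the fresh dots would support your statement about released particles.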